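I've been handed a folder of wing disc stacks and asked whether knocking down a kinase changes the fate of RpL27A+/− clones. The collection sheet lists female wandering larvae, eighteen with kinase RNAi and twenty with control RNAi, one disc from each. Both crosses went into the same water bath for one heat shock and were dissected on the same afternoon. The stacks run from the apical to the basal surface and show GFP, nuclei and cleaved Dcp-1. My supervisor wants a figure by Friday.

My first thought is whether anything besides the RNAi could separate these groups. Minute clones take up much less of the pouch in males than in females, so coverage misleads when sexes are pooled and the proportions differ between genotypes. Here the sheet says that every larva was female. There is no sex mixture to correct, and the shared heat shock gives me a matched control. I can compare the groups directly.

1. I'll hide the genotype labels, outline each pouch by the same landmarks, and segment GFP with one consistent rule.
2. I'll divide GFP area by pouch area. Each disc came from a different larva, so each supplies one observation.
3. I'll mark the loser cells lying within about 8 µm of wild-type neighbours and calculate what fraction are Dcp-1 positive. The remaining clone interior gets its own fraction. I need to go through the basal slices carefully, because that is where dying cells tend to end up.
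4. After restoring the labels, I'll plot every disc and compare kinase RNAi with control using an ordinary two-group test, such as Mann–Whitney, for coverage and for each death measure. I'll give effect sizes with confidence intervals.
5. Then I'll consider the readouts side by side. If coverage rises and border death falls, that supports weaker competition. If coverage drops and border death rises, that supports stronger competition. A shift in coverage with steady border death would point me towards growth. If only death falls, I'll report that, since blocking apoptosis need not enlarge the clones.

The figure will have a coverage panel and a panel for border and centre death. Its legend will give the disc numbers and state that these were females from one induction. Nothing needs recollecting for this comparison, so I'll start outlining pouches today.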